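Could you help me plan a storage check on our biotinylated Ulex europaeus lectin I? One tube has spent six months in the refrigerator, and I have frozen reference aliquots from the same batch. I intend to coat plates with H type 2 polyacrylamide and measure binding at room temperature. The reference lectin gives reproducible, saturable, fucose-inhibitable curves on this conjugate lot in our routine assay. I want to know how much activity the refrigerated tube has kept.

Your single conjugate is enough. Carrier choice becomes a concern when you screen untested glycans and intend to report negatives, because a ligand can look inactive on polyacrylamide yet bind on albumin. That work calls for both carriers, a run at 4°C and natural material. Your reference lectin already binds this very lot specifically at your assay temperature, so you know the presentation suits it.

Coat as usual, including wells with glycan-free polyacrylamide. Thaw a reference aliquot and run matching serial dilutions of both samples in triplicate on the same plate, covering baseline to plateau. Include no-lectin blanks and your normal fucose inhibition control.

Subtract the carrier signal, fit both curves and check that the reference falls within its usual range. If slopes and plateaus agree, percent activity retained is 100 × reference EC50 / stored EC50, where EC50 is the nominal concentration giving half-maximal signal. Repeat with fresh dilutions on another day. You can read a reproducible rightward shift as lost activity in the refrigerated tube.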